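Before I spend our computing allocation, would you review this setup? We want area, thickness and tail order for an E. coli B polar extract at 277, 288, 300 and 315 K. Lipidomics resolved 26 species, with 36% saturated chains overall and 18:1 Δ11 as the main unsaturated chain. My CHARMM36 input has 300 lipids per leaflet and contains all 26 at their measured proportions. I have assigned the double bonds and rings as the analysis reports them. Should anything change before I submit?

Run the composition as it stands, with the native double bond and ring positions.

Artificial ordering becomes a concern when an extract is cut down to a few dominant lipids. That can raise the saturated fraction and remove the variety of lengths and kinks that keeps a cold membrane fluid. Such models may benefit from a lipid with two kinked tails and from 18:1 Δ9 in place of Δ11. Findings on that adjustment differ among labs, so check it against these runs if you ever build a smaller model. Your present input retains all 26 species, which leaves no lost variety to compensate for.

1. Check the rounding to whole molecules. Count saturated chains and divide by all chains, allowing four per cardiolipin. You should recover about 36%, along with the measured headgroup proportions.
2. Inspect the topologies for correct cis geometry and ring placement, since a typing error would alter packing.
3. Build symmetric leaflets with randomized lipid positions. Add ample water, counterions and the salt used in your experiments.
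4. Minimize and equilibrate at each temperature with semi-isotropic pressure coupling and the recommended CHARMM36 cutoffs. Begin collecting data once area and thickness stop drifting.
5. Run independent replicates from different starting arrangements. Allow microseconds at 277 K, where mixing and ordering are slowest.
6. Plot area per lipid, thickness and the fraction of trans tail dihedrals against temperature, with uncertainties from the replicates. If the coldest point leaves the linear trend, look for ordered patches and see whether they recur.
7. Compare with any scattering or calorimetry data you have for this extract, because even a complete model depends on its force field.

If cold ordering proves reproducible, report it as the model's prediction for the measured composition.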